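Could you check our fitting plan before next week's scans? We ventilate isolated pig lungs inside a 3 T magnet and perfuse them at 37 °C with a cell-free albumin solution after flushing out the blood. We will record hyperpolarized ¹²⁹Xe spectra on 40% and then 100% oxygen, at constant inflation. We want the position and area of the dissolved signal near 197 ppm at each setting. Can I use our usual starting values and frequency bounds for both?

Yes, use the same settings for both. Oxygen complicates the frequency bounds when pig red cells are present, because their resonance appears to keep moving downward with rising oxygen pressure, even at full saturation. Your flushed lungs receive cell-free perfusate, so that resonance is absent, and the membrane signal near 197 ppm should barely move.

Fit the gas and dissolved signals with your usual model, reference the dissolved frequency to the gas peak, and inspect the residuals. Then report position and area at each setting. You need no oxygen calibration for the shift.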